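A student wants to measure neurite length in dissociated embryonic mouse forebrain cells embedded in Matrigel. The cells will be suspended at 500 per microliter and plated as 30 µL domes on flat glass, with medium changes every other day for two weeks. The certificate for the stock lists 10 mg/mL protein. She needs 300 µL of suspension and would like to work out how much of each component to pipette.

Use a conventional firm gel, made here from equal volumes of Matrigel and cells in medium. The amounts follow from what the measurement requires.

Neurites can be traced only if the dome survives feeding. Its strength comes from the protein network, which generally needs at least 3-4 mg/mL. Final concentration equals stock concentration times the Matrigel fraction, so reaching 4 mg/mL requires a fraction of 4/10. Rounding up to one half gives 5 mg/mL. The cell requirement is 300 × 500, or 150,000. She should therefore suspend that number in 150 µL of cold medium, add 150 µL of Matrigel, and let the domes set at 37 °C before covering them.

This reasoning can mislead when about 500,000 cells/µL are packed into a small cortical cavity. Walls and cells may then provide support, and 20% Matrigel can fill better than richer mixes, although that finding varies between laboratories and needs a local pilot. Her cells are a thousand times sparser and stand on open glass, so the gel must support itself. A spare dome taken through a medium change will confirm that it does.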